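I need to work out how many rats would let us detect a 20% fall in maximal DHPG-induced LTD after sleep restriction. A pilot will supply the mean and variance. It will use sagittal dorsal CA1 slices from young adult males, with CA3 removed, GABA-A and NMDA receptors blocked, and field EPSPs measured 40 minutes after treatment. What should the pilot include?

Your pilot must reach the plateau. The conventional 100 µM (RS)-DHPG gives about half-maximal LTD here, so you would be powering the study for the wrong quantity.

Treat separate slices for ten minutes with 0, 10, 30, 100, 300, 1,000 or 3,000 µM. Verify that the highest two agree, that fibre volleys remain stable, and that combined mGlu1 and mGlu5 antagonists prevent the depression. Fit a variable-slope curve. Then use the variation between rats and between slices to simulate that design, and choose enough rats to detect a 20% lower fitted maximum.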